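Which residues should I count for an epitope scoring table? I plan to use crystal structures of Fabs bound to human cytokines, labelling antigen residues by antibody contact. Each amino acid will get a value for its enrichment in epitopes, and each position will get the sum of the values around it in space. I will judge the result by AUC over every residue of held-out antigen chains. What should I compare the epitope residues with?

Most people start with other surface residues, since antibodies cannot reach the core. That lowers all-residue AUC, by a few hundredths at a 5% relative accessibility cutoff and nearly a tenth at 10%. Refitting a separate exposure term won't win it all back. Lost surface-versus-core information is the likely cause, though having fewer training residues may contribute.

For each amino acid, calculate log(epitope frequency / background frequency) from your training families. Sum these within about 22 Å between Cα atoms, tapering weights from 1 to 0.2. Use every non-epitope residue as background, buried ones included.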